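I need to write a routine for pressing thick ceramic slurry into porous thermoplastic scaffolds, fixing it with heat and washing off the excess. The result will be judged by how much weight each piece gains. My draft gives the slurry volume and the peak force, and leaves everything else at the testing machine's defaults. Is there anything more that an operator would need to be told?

I have left out the speed, and a default meant for compression testing is likely to be a few millimetres per minute. In practice, 1–5 mm/min produces a sparse coating while still delivering the requested force, so an operator could follow my draft perfectly and get poor pieces.

That experience comes from printed polylactic acid with 400 µm pores and fine 60% w/w aqueous calcium carbonate, in a mould that lets some water escape. There, uptake rises to a plateau at about 100 mm/min. For a substantially different system, I would have the operator press a few pieces at 5, 100 and 200 mm/min to the same force, finish them identically, and adopt a speed where the weight gain flattens.

I also need spares, one to locate yield and one to reveal overshoot at speed. Lowering the stop trigger is the first adjustment to try for that. Results should be given as mass gained over final mass, with one piece cut open for inspection.

My default instruction will be to press at 100–200 mm/min, without pausing, to a force below yield.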